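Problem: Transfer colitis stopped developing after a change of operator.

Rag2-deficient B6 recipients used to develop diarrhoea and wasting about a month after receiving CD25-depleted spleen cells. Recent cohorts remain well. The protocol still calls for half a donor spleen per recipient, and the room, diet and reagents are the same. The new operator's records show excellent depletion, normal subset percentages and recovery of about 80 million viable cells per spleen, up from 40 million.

Likely cause: Better recovery has doubled the dose from 20 million to 40 million cells. Percentage-based checks miss this. At around 6 million conventional CD4 cells, an inoculum that also contains B cells and residual CD25−Foxp3+ cells can regenerate enough Tregs to prevent colitis.

Check: Stain for CD4, CD25, Foxp3 and B220 after depletion, and multiply each fraction by the viable cells given per mouse. Examine colons from the healthy-looking cohort, because weight gain can mask inflammation.

Remedy: Dose by count, giving about 3 million CD4+CD25− cells, usually 20 million splenocytes. Do not compensate by adding more spleen cells. Where more T cells are essential, deplete B cells or purify CD4 cells first.

Verification: Run the corrected and recent doses side by side, with histology around day 28. Measure Foxp3 among blood CD4 cells on days 14 and 28, expecting higher frequencies in protected mice. Evidence for the exact threshold is sparse, and it may depend on your colony's microbiota and depletion efficiency.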